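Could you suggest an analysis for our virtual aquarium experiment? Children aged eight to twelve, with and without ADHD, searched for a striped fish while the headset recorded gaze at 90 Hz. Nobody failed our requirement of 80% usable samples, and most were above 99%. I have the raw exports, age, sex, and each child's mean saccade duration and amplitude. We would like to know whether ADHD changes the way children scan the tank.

When a child fidgets, the headset can briefly lose the eye. Your saccades are only about five samples long, so those moments can trim, fragment or delete them, particularly the larger ones. If the ADHD group has more such moments, a plain comparison may show smaller, briefer saccades for that reason alone, despite your high usable percentages.

Start by computing percent invalid samples per child during the search. Run a rank-sum test between groups and plot both outcomes against it.

The essential step is to fit `outcome ~ group + age + sex` alongside `outcome ~ group + age + sex + percent_invalid`, keeping loss continuous. Do this although fidgeting belongs to ADHD, because its effect on the tracker is measurement error.

Publish both group estimates and the loss slope with confidence intervals, noting whether the effect shrinks or its interval just widens. Make sure the groups' losses overlap, or adjustment cannot help, and try `log(1 + percent_invalid)` if a few children dominate. Treat a difference that disappears as unresolved, since loss may also reflect symptom severity.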